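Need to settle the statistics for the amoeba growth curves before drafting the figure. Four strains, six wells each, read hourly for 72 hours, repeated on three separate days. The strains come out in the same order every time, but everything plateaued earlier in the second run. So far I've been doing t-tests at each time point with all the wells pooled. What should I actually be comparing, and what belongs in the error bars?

Compare one growth measure per strain per day, so that n is 3. The six wells are technical replicates, so pooling them overstates your precision, and hourly t-tests ask nearly the same question 72 times.

I'd use doubling time. Subtract the blank, fit a line to the log readings over each well's exponential phase, using the same signal range throughout, and divide ln 2 by the slope (with natural logs). Average the six wells, then analyse the twelve log doubling times by ANOVA with strain and day as factors and no interaction. Follow with Dunnett's test against the parent, or Tukey's if all pairs matter, and report ratios with 95% confidence intervals. If there is no clean exponential phase, use area under the curve over a fixed window.

Including day absorbs shifts shared by all strains, so keep the second run. Check its starting readings, since a heavier inoculum would explain the earlier plateau. Analyse plateau height separately if yield matters.

For the figure, plot the mean of the three daily curves with their SD as a shaded band, or show three small panels if averaging smears the plateau. Beside that, plot the three doubling times per strain, joined by day. This shows the consistent ranking even where error bars overlap.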